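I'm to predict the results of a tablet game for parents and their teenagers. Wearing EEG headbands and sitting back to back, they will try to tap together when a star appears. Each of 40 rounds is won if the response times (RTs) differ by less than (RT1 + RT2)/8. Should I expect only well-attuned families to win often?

I notice that we infer a relationship from two numbers being close. Anything else that brings them close will be counted too, and those who have it will get undeserved credit. I remember this from binding assays, where stray DNA and RNA make a probe read as bound without its target, probably by making the solution viscous.

Here, eagerness could supply the false signal. Two people pouncing on one star will tap at similar times, and I'd label them attuned.

So I suspect that families who simply race could win often with no coordination. The record across labs is uneven, so I'll check on our tablets by asking some pilot families to race and others to coordinate. I'll narrow the fast margins smoothly, setting A = (exp(RT) − 1)/2.5 for RTs under 1.6 s, in seconds, and A = RT otherwise. The raw gap must fall below (A1 + A2)/8. Families will learn that tapping quickly makes the game harder, while the formula and breakpoint stay with me.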